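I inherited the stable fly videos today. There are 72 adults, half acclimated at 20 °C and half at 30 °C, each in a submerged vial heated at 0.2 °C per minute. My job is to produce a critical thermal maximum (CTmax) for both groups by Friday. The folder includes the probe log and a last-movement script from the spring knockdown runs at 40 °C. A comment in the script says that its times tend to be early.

I should recalibrate on a full ramp and check against my own scoring before trusting that comment. It describes constant heat, where losing feeble twitches shortens the times. Here the old threshold could push CTmax upward, since any bubble or flicker that beats it after coma becomes the last movement. A blip 15 minutes late would cost me 15 × 0.2 = 3 °C.

Tomorrow I will ramp dead stable flies and find their peak signal in 15-second bins. I will subtract that from the binned live activity, clip at zero, and plot against the probe readings. Any endpoint stranded beyond the main collapse gets replayed.

Then I will watch a sample from both acclimation groups, calculate script minus eye, and test method and method-by-acclimation effects. I need this because the upward tendency is thinly documented and false detections are only its probable cause. I will also extract distance and last midline crossing, in case last movement hides acclimation.

If validation is unfinished on Friday, I will label the numbers relative and probably high.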